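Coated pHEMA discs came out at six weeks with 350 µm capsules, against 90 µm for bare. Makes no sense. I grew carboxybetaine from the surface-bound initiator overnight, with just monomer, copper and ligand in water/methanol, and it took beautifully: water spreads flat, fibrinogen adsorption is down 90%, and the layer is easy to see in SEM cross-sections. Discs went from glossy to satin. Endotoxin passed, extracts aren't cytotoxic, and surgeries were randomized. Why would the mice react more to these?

My best bet is that you grew a thick, rough layer, and the mice are reacting to its texture. With no free initiator to limit chain length, a brush can grow micrometres thick, which fits your satin finish and visible SEM layer. ATRP in water/methanol without added deactivator also easily runs out of control, and initiator within the swollen pHEMA lets polymer grow below the surface too. That layer can wet beautifully and resist fibrinogen while provoking more fibrosis than bare gel, probably because roughness outweighs the benefit of hydration.

That cause isn't certain, so there are three possibilities to separate:

- Roughness is likeliest, in which case expect giant cells lining an intact, wrinkled surface. Compare coated and bare discs by wet AFM or optical profilometry with identical settings, since drying for SEM creates its own cracks.
- Shedding may add to it. Look in your existing sections for fragments within macrophages and giant cells away from the disc, and compare explanted surfaces with unimplanted ones. Shake a spare in PBS at 37 °C for a week, rub it gently and check the fluid for particles.
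- Retained copper is less likely given your clean extracts, but ICP-MS on a digested disc will settle it. If it's high, wash in 10 mM EDTA for a day or two, then rinse thoroughly.

The first two share a fix, which is a short, smooth graft. Add sacrificial initiator, starting with 50 mM 2-hydroxyethyl 2-bromoisobutyrate to 500 mM monomer. Chain length is roughly conversion × [monomer]/[free initiator], so this gives about ten repeat units, a few nanometres. For better control, add copper(II) bromide at about 20 to 30 mol% of the copper(I), with ligand to match, and raise the methanol fraction. Shorten the initiator coupling as well, to keep it near the surface. Follow conversion by NMR at 15, 30, 60 and 120 minutes and onward until it levels off, then wash thoroughly. A silicon witness chip lets you track growth by ellipsometry.

Accept discs that stay glossy when wet and are no rougher than bare ones, and otherwise add more free initiator. Confirm grafting by XPS for quaternary nitrogen, since a good coat may barely change the contact angle and won't show in SEM cross-sections. Neither wetting nor fibrinogen reliably predicts the capsule.

The best length may differ for carboxybetaine on pHEMA, so run a small implant pilot with bare and initiator-only discs. If thin grafts still disappoint, copolymerize carboxybetaine into the bulk gel and cast it against glass, leaving a smooth surface with no layer to peel.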